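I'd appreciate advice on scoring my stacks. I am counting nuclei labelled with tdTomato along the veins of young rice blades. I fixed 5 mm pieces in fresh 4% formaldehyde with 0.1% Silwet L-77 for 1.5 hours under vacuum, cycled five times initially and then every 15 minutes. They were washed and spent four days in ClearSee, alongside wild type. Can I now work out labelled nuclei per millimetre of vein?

Yes, go ahead. Signal loss in ClearSee becomes a concern when fixation is too slight for the particular protein, as with mClover3 in unscraped or briefly fixed blades, or when the reporter is mNeonGreen. Yours is tdTomato, and the 1.5 hours of cycled vacuum fixation you gave it is sufficient.

Set a detection threshold from wild type imaged at the same depth and settings. Count each nucleus above it once through the stack, divide by the vein length examined, and summarise the values by plant.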